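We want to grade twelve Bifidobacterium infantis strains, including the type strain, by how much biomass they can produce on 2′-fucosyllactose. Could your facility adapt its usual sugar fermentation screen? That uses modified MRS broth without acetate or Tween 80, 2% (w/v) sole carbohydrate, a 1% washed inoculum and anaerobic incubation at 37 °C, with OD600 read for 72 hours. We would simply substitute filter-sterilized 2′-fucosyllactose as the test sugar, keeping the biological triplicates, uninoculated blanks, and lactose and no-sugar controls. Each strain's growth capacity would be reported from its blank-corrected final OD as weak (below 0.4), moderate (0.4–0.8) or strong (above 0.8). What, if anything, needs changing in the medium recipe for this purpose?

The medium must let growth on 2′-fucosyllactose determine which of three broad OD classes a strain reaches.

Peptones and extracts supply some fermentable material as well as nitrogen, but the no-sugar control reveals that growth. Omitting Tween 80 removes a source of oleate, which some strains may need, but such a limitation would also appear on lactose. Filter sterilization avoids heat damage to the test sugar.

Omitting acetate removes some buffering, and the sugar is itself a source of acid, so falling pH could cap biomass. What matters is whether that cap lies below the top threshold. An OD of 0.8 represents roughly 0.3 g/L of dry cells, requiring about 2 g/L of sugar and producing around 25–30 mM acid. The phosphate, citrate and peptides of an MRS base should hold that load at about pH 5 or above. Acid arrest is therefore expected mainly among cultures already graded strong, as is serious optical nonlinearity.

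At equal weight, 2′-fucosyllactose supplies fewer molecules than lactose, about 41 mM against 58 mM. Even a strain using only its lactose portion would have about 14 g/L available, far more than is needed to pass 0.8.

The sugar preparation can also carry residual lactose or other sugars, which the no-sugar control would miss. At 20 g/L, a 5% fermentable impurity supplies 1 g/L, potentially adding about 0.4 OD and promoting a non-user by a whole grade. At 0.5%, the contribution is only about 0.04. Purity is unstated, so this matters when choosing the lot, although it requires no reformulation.

All of this shows that 2% supplies enough sugar, but leaves open whether it supplies too much. A grade describes capacity only if the chosen concentration gives something near the strain's best yield. A culture held back by excess 2′-fucosyllactose could have tight replicates, grow well on lactose and still look like a mediocre user.

Whether that happens cannot be inferred from the recipe. Experimental evidence indicates that B. infantis can yield substantially more at roughly 0.4–0.8% than at 2%, with the gap approaching a factor of two. The mechanism is unknown, and support across strains is too thin to justify a universal optimum or a correction factor. Since the whole moderate class spans only a factor of two, however, such an effect could readily change a grade.

The fixed 2% should therefore give way to a series of 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with the other ingredients and the controls unchanged. Comparing blank-corrected 72-hour ODs across that series will expose any loss at high concentration. Each strain should be classified by its highest mean final OD, reported together with the sugar level at which it occurred.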